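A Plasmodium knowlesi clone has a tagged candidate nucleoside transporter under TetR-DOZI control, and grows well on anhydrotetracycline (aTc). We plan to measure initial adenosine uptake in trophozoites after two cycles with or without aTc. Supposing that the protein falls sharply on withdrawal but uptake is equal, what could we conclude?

The reference here has itself been manipulated. A control that already produces some of the treatment's effect leaves less difference to detect. Similarly, the supposedly inactive partner of the kinase inhibitor IPA-3 kills certain leukaemia cells, for unknown reasons, making a misleading background.

Our reference depends on a tagged, artificially regulated protein. If it already underperforms, we could wrongly dismiss a real transporter.

In P. falciparum, such lines can grow well on aTc yet transport poorly, probably because rescue is incomplete. In P. knowlesi this is a suspicion to test. Measure uptake per cell in clone and unmodified parent, each with and without aTc, at matched stages. If both clone arms fall below the parent, conclude that the line is impaired and further depletion had no detectable effect. Their equality cannot show that normal protein levels are unnecessary.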